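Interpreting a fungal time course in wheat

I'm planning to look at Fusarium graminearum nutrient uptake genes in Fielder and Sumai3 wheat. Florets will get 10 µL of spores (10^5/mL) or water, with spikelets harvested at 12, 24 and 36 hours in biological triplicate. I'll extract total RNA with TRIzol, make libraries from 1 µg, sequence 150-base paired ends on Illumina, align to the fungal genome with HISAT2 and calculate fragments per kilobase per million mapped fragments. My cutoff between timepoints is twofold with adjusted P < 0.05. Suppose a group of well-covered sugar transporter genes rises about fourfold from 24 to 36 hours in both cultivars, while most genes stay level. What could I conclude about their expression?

Your main constraint is how little of the RNA will be fungal. Each floret receives about 1,000 spores, which at roughly a few picograms of RNA each contribute nanograms against tens of micrograms from a spikelet. That suggests around 0.01% fungal RNA initially, perhaps reaching 0.1 to 1% as hyphae grow. If you sequence 30 million pairs, the latter range gives 30,000 to 300,000 fungal fragments. Many genes will be too sparse to judge, especially at 12 hours, but your transporters are well covered and your comparison uses the later samples.

Fungal biomass could easily rise fourfold in twelve hours, so it is worth asking whether growth could mimic induction. Because you divide by fragments mapped to the fungus, that increase largely cancels. Any remaining scaling error, including one caused by a few dominant transcripts, would move most genes together, whereas yours stay level. Length and GC biases in library preparation also largely cancel when you compare a gene with itself.

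Wheat reads could mismap, and with wheat in a hundredfold to thousandfold excess, even a little leakage could matter for highly conserved sequences such as ribosomal RNA. However, plant and fungal sugar transporters are too divergent at the nucleotide level for 150-base pairs to cross-align readily. To create your result, wheat would have to supply about three quarters of those genes' reads at 36 hours. That is implausible, and your water controls provide a direct check on background mapping.

Provided they pass your adjusted P cutoff, tested on the underlying counts, you can conclude that these transporters are upregulated about fourfold relative to the fungal transcriptome between 24 and 36 hours in both cultivars. This is an average over the fungal cells sampled. It fits a shift in sugar acquisition as infection develops, though it does not by itself demonstrate greater sugar uptake.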